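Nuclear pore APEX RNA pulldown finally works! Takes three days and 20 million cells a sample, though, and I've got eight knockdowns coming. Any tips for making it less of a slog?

Congratulations! I'd first find out how few cells you can get away with, then split the protocol at its freezer stops so you can batch the knockdowns.

1. Titrate the input once. Split one labeled RNA prep into the equivalents of 20, 10, 5 and 2.5 million cells, and compare two or three known positives and a negative by qPCR. Make low-input libraries from the smallest amounts that keep their enrichment, since complexity can fail before qPCR does. Work at about twice the minimum, as some knockdowns will grow poorly. If you use the customary 0.5 mM probe, which limits RNA yield, include a prep labeled with 5 mM biotin-aniline, as it may need fewer cells. Switch only if recovery rises and enrichment over the negative holds in your cells. Avoid 5 mM biotin-phenol, which picks up more off-target RNA.

2. Bank the samples. Label, quench, lyse in TRIzol or RLT, and freeze at -80 °C. Purified total RNA and enriched RNA are good stopping points too, so the three days needn't be consecutive.

3. Batch by replicate. Eight knockdowns and a nontargeting control in triplicate make 27 pulldowns, or three rounds of nine plus background controls. Put every condition in each round so that day effects don't look like phenotypes, and stagger labeling by a few minutes per dish.

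4. Move the washes to strips or a deep-well plate. A plate magnet and multichannel save much of the handling. Prepare each round's beads together, keep your working buffers and incubation times, and check the new format once against tubes.

5. Trim the controls sensibly. Include a no-peroxide sample of the control cells in each round, but keep an input for every sample, because knockdowns can change abundance as well as localization.

6. Catch failures early. Confirm knockdown and APEX localization in a parallel well before each pulldown. This matters especially if you're targeting nucleoporins, whose loss can displace the bait.

If you only care about a handful of transcripts, qPCR could replace libraries altogether. For discovery, sequence all eight, since a small panel can miss new effects. And if you really do need 20 million cells, stable inducible knockdown or CRISPRi pools will spare you repeated large transfections.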